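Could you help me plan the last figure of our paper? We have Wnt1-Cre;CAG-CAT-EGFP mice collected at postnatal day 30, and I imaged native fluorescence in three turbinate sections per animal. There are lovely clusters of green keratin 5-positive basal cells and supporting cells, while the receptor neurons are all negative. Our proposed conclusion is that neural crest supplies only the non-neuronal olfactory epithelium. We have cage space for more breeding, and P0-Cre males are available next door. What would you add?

Spend that space on a second reporter first. CAG-CAT-EGFP can leave postnatal receptor neurons blank beside bright neighbours with either of those drivers, so swapping drivers alone could repeat a false negative. With ROSA26-lacZ, P0-Cre does label some OMP-positive neurons. The discrepancy is qualitative, its cause is unsettled and other groups' findings are mixed, so test it yourself as follows.

1. Put both drivers on ROSA26-lacZ, and keep matching EGFP crosses. This lets you change locus and promoter while holding the driver constant.

2. Breed each reporter to an early ubiquitous Cre and collect at day 30. Calculate the proportion of OMP-positive cells that are labelled, then repeat for your other markers. Where coverage is far from complete, you cannot interpret missing signal.

3. Establish that the reporter can also recombine when your driver acts. Early deletion cannot vouch for later events, so any late-acting driver needs a control Cre active at that stage.

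4. Replace native fluorescence with anti-GFP staining. Pair OMP with tyramide-amplified anti-β-galactosidase, and set cutoffs on Cre-negative sections treated identically.

5. Section throughout the nasal cavity, since three sections can easily miss scattered clusters. Give fractions for each mouse, cell type and reporter. Flag labelled basal cells lacking labelled neurons above them as possible reporter failure.

6. Where the lines conflict, sort unlabelled neurons and amplify the recombined allele from genomic DNA. Its presence means the label was unexpressed or undetected. Its absence does not establish that the cells never saw Cre.

7. Support any positive claim with both drivers on the validated reporter, staining for local Cre and, if feasible, tracing without Cre. Leave ensheathing cells out of the P0-Cre argument, because they make P0 themselves.

Keep "only non-neuronal" out of the manuscript unless neurons remain negative with a reporter that passes steps 2 and 3.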